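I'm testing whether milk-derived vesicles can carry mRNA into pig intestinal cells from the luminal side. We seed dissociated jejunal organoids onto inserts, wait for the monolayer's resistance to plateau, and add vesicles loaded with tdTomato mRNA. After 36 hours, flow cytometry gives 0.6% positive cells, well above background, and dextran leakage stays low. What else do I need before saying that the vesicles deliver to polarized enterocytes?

You need to know where those cells were before you dissociated them. Leftover unpolarized cells can ride on a perfectly sealed epithelium, where they meet the vesicles first. If they were 4% of your sample and 15% of them lit up, they would explain your whole signal.

Repeat the exposure and fix the cells on the membrane. Label nuclei, ZO-1 and E-cadherin, mount with a spacer, and acquire confocal slices at most 1 µm apart, continuing past the highest cell. Check each red cell in XZ and YZ. Score it as integrated only if its nucleus lines up with the surrounding ones and it joins their junctions. Divide those positives by all integrated cells, and keep separate totals for overlying and doubtful cells.

Gut epithelium also sheds cells, so a red cell on top may have received its mRNA while still in the layer. Fix some inserts earlier, inspect apical rinses, and compare surface cell numbers with and without vesicles. Evidence for the artifact is qualitative and comes from a virus in tonsil cultures, so your vesicles may well enter apically.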